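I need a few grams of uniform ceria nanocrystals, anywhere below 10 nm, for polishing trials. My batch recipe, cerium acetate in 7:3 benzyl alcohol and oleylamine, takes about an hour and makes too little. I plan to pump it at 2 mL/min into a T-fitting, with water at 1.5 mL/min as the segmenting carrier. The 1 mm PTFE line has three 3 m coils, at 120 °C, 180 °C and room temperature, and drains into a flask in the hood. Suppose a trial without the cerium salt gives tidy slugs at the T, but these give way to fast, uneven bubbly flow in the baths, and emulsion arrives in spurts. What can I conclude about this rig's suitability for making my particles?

Tidy slugs at the T tell me that the junction and flow ratio work while the liquids are cold. The trouble begins with heating. Water's vapor pressure is about 2 bar at 120 °C and 10 bar at 180 °C, while this open line offers little back pressure. Dissolved air would hardly produce such acceleration, and oleylamine could explain emulsion but not spurting. The water is very probably boiling.

Each coil holds about 2.4 mL, giving a nominal 40 seconds at 3.5 mL/min. Steam will shorten and scatter that time, and evaporation will hold the mixture below the hotter bath's temperature. So I cannot treat this as a controlled segmented reactor at 180 °C.

But the goal is uniform ceria anywhere below 10 nm, and the blank contained no cerium. Uneven residence time matters most when particles keep growing throughout their stay. Ceria is extremely insoluble, tends to nucleate abundantly, and ripens slowly under these conditions, with oleylamine further restraining growth. Crystals with quite different histories could therefore finish at similar small sizes.

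The gap between an hour and seconds worries me more, although hot water and amine should hydrolyze the salt much faster than the batch mixture does. Incomplete conversion or oxidation remains a risk, mainly to yield. The emulsion is a workup nuisance that ethanol and centrifugation should handle. Suppressing boiling would mean holding softened PTFE above 10 bar, which I would not take on without evidence that the particles need it.

I am confident that segmentation fails in the baths, but that does not establish that the synthesis fails. I would make one short run with cerium on the existing rig, with the outlet secured in a vented flask behind the lowered sash, and judge the washed product by electron microscopy. I think crystals below 10 nm are likely, and adequate uniformity somewhat better than even odds, which justifies that run before any rebuilding.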